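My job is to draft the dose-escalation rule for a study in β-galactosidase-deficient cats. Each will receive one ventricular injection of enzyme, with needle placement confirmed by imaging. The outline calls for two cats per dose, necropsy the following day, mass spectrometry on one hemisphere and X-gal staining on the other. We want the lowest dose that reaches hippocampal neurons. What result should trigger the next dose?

Missing the ventricle is the usual fear, but imaging takes care of that.

I'm less comfortable with two readouts sharing one early endpoint. When a date suits the quicker process, the slower can seem incapable just because it is behind. I think of mutant mice whose uteri become receptive late: an implantation signal looks useless on the standard day, yet works on the next.

Here the date suits bulk distribution, while my rule depends on neuronal accumulation. I could keep escalating past an adequate dose, wasting scarce cats.

In mice, this enzyme is widespread within a day, but staining is then mainly perivascular, and hippocampal neurons need about 48 hours. I don't know the interval in cats, so I'll ask for a pilot at one dose, with collections at 48 and 96 hours, before fixing the endpoint. Neurons and vessels will get separate scores. My rule will say that vascular staining alone prompts a later collection first, and that no negative obtained before 48 hours can justify more enzyme.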